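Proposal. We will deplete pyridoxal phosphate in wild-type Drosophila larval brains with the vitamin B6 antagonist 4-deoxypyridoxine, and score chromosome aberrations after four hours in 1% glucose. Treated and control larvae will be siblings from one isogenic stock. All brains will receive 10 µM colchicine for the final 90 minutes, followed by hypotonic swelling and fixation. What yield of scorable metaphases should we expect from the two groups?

Review. Genetic background is the customary objection to such comparisons, and isogenic siblings answer it.

My concern is that the intervention changes cell metabolism, while the harvest relies on those same cells responding normally to a second drug. When a manipulation reaches the machinery on which sample preparation depends, uniform handling can produce unequal samples.

This happens in pyridoxal kinase mutant brains, which also lack pyridoxal phosphate. In 1% glucose, some 40% of their mitotic cells keep spindles through your colchicine schedule, possibly because the microtubules become more stable. Your antagonist might reproduce that state, in which case expect anaphases and perhaps fewer scorable metaphases in treated brains, easily mistaken for drug toxicity. This is only a suspicion, since the resistance is established for one mutant allele and not for antagonists.

Please begin by immunostaining both groups for tubulin after colchicine, and calculating the fraction of mitotic cells with spindles. If both lose them, proceed as written. If treated cells retain them, try 1.7 mM tyrosine (0.31 mg/mL) throughout the incubation. In the mutant, this roughly halves resistance and leaves breakage detectably no different. Adopt it for both groups only if it reduces spindle retention in your brains and aberration scores agree with and without it. Pyridoxal phosphate also improves arrest in the mutant, but suppresses breakage, so use it solely as a rescue control.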